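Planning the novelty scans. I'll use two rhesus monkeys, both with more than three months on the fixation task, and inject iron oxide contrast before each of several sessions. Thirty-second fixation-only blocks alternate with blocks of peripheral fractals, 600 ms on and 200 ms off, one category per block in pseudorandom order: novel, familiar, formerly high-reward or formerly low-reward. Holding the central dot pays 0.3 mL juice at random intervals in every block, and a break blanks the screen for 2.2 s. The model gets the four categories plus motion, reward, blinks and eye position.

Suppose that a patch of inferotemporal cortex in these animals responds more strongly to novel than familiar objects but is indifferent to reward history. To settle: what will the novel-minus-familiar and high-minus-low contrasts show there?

Let's start with what the patch does. All four fractal categories drive it above fixation, novel ones drive it harder, and the two reward categories drive it equally, given comparable training exposure. Thirty-second blocks are long enough for the slow blood-volume response to follow those differences.

Next we need the direction of the signal. More activity brings more blood volume, hence more iron in the voxel and a darker image. If we fitted an ordinary positive BOLD response to the raw data, a novelty preference would come out negative. The usual iron oxide analysis handles this by inverting either the data or the response function, and we can check the sign with objects minus fixation in visual cortex.

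Could reward history sneak in through behaviour? A formerly high-reward fractal might draw the eyes, causing more breaks, and each 2.2 s blank costs nearly three presentations. One extra break per block would remove roughly 7% of the stimulation. But these are well-trained fixators, paid equally in every block, and we model eye position, blinks and juice. Any remaining difference should be small, and break counts by category will show whether the blanks need their own regressor.

We might also wear out the novelty by recycling a small set of images across sessions. Fresh fractals are easy to generate, though, and a few repeats within a session would be more likely to shrink the effect than erase it.

So we expect novel minus familiar to show greater activation for novel objects, and high minus low to sit near zero, with both reward categories responding much like other familiar objects. The novelty contrast will be positive with the standard sign-corrected iron oxide model, corresponding to lower raw image intensity during novel blocks.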